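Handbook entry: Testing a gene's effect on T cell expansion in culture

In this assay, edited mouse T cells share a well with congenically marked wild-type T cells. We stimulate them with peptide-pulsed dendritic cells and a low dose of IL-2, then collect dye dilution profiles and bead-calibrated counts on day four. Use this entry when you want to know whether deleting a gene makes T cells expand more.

1. Plate control-edited cells with the same wild-type reference in parallel wells, matching markers, ratio, density, stimulation and replication. Cells compete for IL-2 and dendritic cells, so a knockout can pull ahead simply by depriving its neighbors.

2. Record absolute counts for all four populations and plot them separately, because a ratio rises whether one side gains or the other loses.

3. Calculate knockout minus control-edited cells, then reference beside knockout minus reference beside control. These show how much each side moved. Give confidence intervals from biological replicates, blocking by experiment.

4. Subtract the second difference from the first only to describe relative fitness. This corrected gap still contains any suppression of the reference.

5. Confirm that the two populations in control wells behave alike and that any reference shift repeats. Accept the reference as steady only when its interval rules out a meaningful part of the gap.

6. Vary the knockout fraction and include unmixed wells to test dependence on competition. The supporting evidence concerns one B cell receptor, so the shift must be measured in these cultures.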